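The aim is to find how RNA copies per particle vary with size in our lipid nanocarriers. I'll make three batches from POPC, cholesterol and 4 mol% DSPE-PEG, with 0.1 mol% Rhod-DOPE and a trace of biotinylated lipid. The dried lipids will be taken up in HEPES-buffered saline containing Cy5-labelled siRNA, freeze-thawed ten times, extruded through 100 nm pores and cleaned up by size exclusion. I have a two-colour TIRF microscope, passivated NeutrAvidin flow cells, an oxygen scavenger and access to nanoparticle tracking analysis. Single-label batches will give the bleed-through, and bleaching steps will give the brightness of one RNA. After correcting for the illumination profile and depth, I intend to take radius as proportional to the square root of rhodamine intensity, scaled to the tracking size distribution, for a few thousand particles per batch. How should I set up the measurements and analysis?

The size axis depends on rhodamine reporting the area of one bilayer. Nested membranes would masquerade as large, underfilled particles, but ten freeze-thaws, PEG lipid and 100 nm extrusion should leave few. A 100 nm vesicle carries about 85 rhodamines, so counting noise contributes only around 5% to its radius. At that dye density I expect little self-quenching, and most lumenal Cy5 will be too far from the membrane for much energy transfer.

RNA stuck outside could make loading follow area, although with no cationic lipid, and size exclusion afterwards, I see little reason for a nuclease step. The scavenger needn't get inside either, since oxygen crosses the bilayer freely.

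What I haven't fixed is whether there will be enough RNA to count. Entrapment here is passive, and a 100 nm vesicle encloses roughly 0.4 attolitres, giving about 0.23 copies per micromolar. At 100 nM, some 98% would be empty, leaving a few dozen occupied particles to define the whole curve. At 10 µM, I would expect about 0.4 copies at 60 nm diameter, two at 100 nm and seven at 140 nm. I trust the geometry, though actual capture could be somewhat lower. Even then, many small vesicles will be empty, and dropping those zeros would flatten the relationship.

I'll go ahead with the planned preparation and calibrations, hydrating in a small volume of about 10 µM siRNA. I'll tether sparsely, record Cy5 before rhodamine, and locate particles from rhodamine alone, reading Cy5 at every position. Initial intensity divided by the single-step brightness will give copies. For each batch I'll fit mean copies, empties included, against lumen radius, allowing about 4 nm for the bilayer. An exponent near three will indicate volume capture, with the spread among batches showing how firmly I can say so.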